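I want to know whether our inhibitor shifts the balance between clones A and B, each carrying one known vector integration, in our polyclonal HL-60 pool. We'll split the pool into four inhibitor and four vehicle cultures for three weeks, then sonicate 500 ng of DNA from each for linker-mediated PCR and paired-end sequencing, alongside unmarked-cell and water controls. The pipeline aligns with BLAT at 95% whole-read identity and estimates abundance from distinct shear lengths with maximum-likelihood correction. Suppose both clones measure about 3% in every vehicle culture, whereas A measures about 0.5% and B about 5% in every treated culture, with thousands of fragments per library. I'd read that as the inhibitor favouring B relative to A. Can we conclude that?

The assay counts distinct shear lengths at each integration junction, as a proxy for the number of genomes carrying it. The claim rests on the ratio of B to A moving from about one to about ten, so an artefact would have to differ between treatments as well as between clones.

The 95% identity filter could discard reads from one junction because of sequence variants, repeats or untrimmed linker, and ligation or amplification could also favour one site. However, each junction has the same sequence in both arms, so a fixed recovery bias cancels when the ratios are compared. Both clones are also readily detected in vehicle. Changes in the rest of the pool could move both percentages, but that shared denominator cancels too.

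Shear lengths can saturate when independent fragments happen to be the same size. At these shares, a library of 3,000 fragments would give about 90 per clone in vehicle, and 15 for A and 150 for B after treatment. With a few hundred possible lengths, that is a correctable range, and residual saturation would understate B's advantage. Counting error on 15 fragments is roughly 25%, far short of tenfold, while 500 ng represents tens of thousands of genomes.

Random drift would not plausibly produce the same shift in all four treated cultures and none of the vehicle cultures. Cell-cycle arrest could alter junction copies per genome through replication timing, but by about twofold at most. The water and unmarked-cell controls address contamination and spurious junctions, and a uniform background would tend to flatten the difference.

Yes, those results would support the conclusion that the inhibitor favours B relative to A in this pool over three weeks, whether through growth or survival. Go ahead as planned.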